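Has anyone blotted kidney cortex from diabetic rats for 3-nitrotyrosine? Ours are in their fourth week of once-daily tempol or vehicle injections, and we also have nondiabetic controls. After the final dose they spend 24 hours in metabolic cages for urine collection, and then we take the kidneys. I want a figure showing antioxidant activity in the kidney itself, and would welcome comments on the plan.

Give another dose after the urine collection and take the kidneys about 30 minutes later. Four weeks of treatment does not guarantee a lasting drop in nitration. In inflamed mouse skin, tempol's effect on this blot appears within half an hour and is gone a day later, although the tissue still benefits. Your metabolic cage step creates that same day-long gap.

Thirty minutes is only a starting point, borrowed from sparse evidence in another tissue. Check it in a few rats at an early, an intermediate and a pre-dose time before committing the rest. Keep some tempol and vehicle animals on your original schedule if you want to test persistence.

On the day, inject vehicle rats exactly as you do treated rats, space the injections to match your dissection speed, and snap-freeze the cortex straight away. Quantify entire lanes against a loading control. Establish that diabetes raises the signal, then compare tempol with vehicle at each interval and put that interval in the legend. A negative result at 24 hours alone would not show that the drug failed.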